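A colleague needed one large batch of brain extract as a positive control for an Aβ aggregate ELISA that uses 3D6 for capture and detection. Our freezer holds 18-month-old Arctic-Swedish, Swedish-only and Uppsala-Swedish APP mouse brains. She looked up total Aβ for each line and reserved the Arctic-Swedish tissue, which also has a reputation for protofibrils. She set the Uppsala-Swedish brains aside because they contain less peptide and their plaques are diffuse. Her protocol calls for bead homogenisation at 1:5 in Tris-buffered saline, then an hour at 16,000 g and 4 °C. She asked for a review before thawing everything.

The brains she set aside are probably her best source. Total Aβ includes dense plaque cores, which mostly end up in the pellet she will discard. Diffuse deposits probably break up under the beads into fragments that stay suspended at 16,000 g, where her ELISA can detect them. A line whose Aβ aggregates rapidly into loose plaques can therefore give the strongest signal despite having less total peptide and fewer small oligomers. At 100,000 g those fragments sediment, and the dense-plaque lines would be the better bet. She needs to consider plaque compactness and spin force together.

I recommended the following before she commits the tissue.

1. Fix the buffer, bead settings, spin and antibody pair, and disregard published rankings obtained under dissimilar conditions.
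2. Prepare a little tissue from all three lines, with Uppsala-Swedish as the leading candidate, and record the supernatant volumes.
3. Split each 16,000 g supernatant, spin one part at 100,000 g, and assay both parts in dilution series.
4. Calculate the sedimentable share as 1 − C100/C16, where C100 and C16 are the concentrations after the harder and softer spins.
5. Multiply each 16,000 g supernatant's volume by the dilution factor that gives the desired control signal. For equal amounts of tissue, the largest product identifies the best source.
6. If most of the signal sediments, handle the batch as a suspension. Keep homogenisation constant, do not clarify it again, and mix while dispensing.
7. Compare the first and last aliquots, and compare fresh with thawed extract. Test long-term storage separately.

The pilot matters because the evidence covers few lines at one age, and release from diffuse plaques remains a likely explanation without direct proof. She should repeat it if she changes antibodies, and she should not label the batch an oligomer control merely because it reads strongly.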